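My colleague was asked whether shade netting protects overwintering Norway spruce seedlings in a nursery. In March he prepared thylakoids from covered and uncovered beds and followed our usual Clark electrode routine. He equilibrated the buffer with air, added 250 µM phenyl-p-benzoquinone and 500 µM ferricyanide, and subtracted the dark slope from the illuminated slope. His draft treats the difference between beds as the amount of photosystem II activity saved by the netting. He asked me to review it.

The draft assumes that light only starts oxygen production. Spruce thylakoids also consume oxygen when illuminated. His acceptors cannot be relied on to stop this, and a dark slope contains no information about it. The beds could therefore differ in uptake, production or both.

I would repeat the assay with the uptake starved of oxygen. He should bubble nitrogen through the closed chamber until it reads zero, add thylakoids in darkness, and continue bubbling for roughly ten seconds until it reads zero again. That last part matters because the sample carries oxygen in. He should then stop the gas, seal without bubbles and immediately illuminate for a minute. For both beds, he should report the early drift-corrected rate and the one-minute yield per unit chlorophyll as net values.

Support for purging comes from limited work on Scots pine, so he needs matched aliquots in air. Lower or falling traces there would indicate interference. Spruce thylakoids can also stick to the electrode membrane. If that spoils the recordings, membrane-inlet mass spectrometry with 10% H₂¹⁸O can separate production, mainly at mass 34, from consumption, mainly at mass 32.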